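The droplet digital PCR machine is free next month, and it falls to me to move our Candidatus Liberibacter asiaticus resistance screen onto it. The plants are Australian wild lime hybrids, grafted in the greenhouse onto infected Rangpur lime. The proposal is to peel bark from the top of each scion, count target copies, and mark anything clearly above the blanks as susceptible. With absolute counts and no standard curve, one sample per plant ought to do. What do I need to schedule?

Every one of those bark samples is connected by phloem to an infected rootstock. In Oceanian scions grown this way, stems can carry bacterial DNA up to the tip while leaves and forced regrowth stay negative and budwood fails to transmit. Droplets will count that same DNA, from live and dead cells alike, so a better count won't stop me from throwing out a resistant hybrid.

What I need is bench space for the tests that do separate these plants from susceptible ones. I'll confirm that the rootstocks are infected, grow sweet orange scions alongside, and follow leaves for 24 months, never mixing midribs with bark. I also need healthy sweet orange recipients. Each gets two apical pieces, 3–5 cm long, is tip-pruned at three months, and has 4–6 leaves assayed at 12 and 24 months. Cutting back costs me the canopy, so it goes last: down to 5 cm above the union, then 5–10 new leaves after 30 days.

I'll book the machine for midribs, order the recipients, and put a "keep" tag on every hybrid that is positive only in bark.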